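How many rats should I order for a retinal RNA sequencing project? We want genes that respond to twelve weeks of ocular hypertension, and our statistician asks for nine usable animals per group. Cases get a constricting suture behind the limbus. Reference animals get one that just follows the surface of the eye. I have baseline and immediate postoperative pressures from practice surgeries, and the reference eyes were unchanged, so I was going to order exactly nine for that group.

Nine is too few, and the reference surgery needs changing first. A loop that follows the surface often produces sustained hypertension three to five weeks later, even in adults. Pressure-responsive genes would then change in both groups and could drop off your list.

Leave reference loops very slack, with space visible under the exposed thread after knotting, and redo flat ones. Being able to insert forceps is not enough. Order a few pilot rats first, photograph their loops, and match those still normotensive after at least five weeks.

Take weekly awake pressures from every animal at a set hour. Before surgery, adopt a rule for sequencing, such as at least 80% of reference readings below 20 mmHg, checked against your baselines. Examine each trace before making libraries, and report exclusions.

Provisionally allow for losing about a quarter even with slack loops. That gives 9 / 0.75 = 12 reference rats as a minimum. This allowance rests on little evidence, so add a margin. Second eyes are poor spares, because both tend to respond together.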